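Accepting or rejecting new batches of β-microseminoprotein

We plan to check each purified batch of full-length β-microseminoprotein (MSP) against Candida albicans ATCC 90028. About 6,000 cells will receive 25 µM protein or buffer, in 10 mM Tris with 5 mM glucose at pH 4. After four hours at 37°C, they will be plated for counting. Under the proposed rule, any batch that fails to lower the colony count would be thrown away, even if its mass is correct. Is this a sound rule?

The rule can reject usable protein, because MSP that looks inactive in this buffer can kill once EDTA is added. Follow these steps before discarding a batch.

1. Repeat the assay with four conditions: buffer, 25 µM EDTA, 25 µM MSP, and 25 µM MSP plus 25 µM EDTA. The last is the essential addition, since it reveals killing that the plain assay misses. Calcium inhibits MSP, and omitting it does not make a sample metal-free.

2. Read the EDTA-only plates first. If they show killing, lower the EDTA dose and repeat, because deaths in the mixture could otherwise be due to the chelator alone.

3. Compare the mixture with EDTA alone. A clear drop in colonies shows that the protein contributes, although it does not identify what was holding it back.

4. If nothing kills, run known active material to verify the assay. When that works, check the batch's integrity or replace it.

5. If only the mixture kills, keep the batch for work that tolerates a chelator, and state on the tube and in reports that it needs EDTA.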